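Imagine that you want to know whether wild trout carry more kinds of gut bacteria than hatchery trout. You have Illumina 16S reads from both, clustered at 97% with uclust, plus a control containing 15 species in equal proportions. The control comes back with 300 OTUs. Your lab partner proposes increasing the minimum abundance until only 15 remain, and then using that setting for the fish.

What would that cost the fish? Their guts hold many rare bacteria, whereas the control has only abundant members, so it cannot reveal those losses. Begin gently, dropping OTUs below 0.005% of all reads, and inspect what nearby cutoffs remove from the trout as well as the control. If the control is still several times too rich, examine its extras for chimeric mosaics and for contaminants matching other libraries. Then replace uclust, which can leave hundreds of false OTUs. UPARSE, mothur or a denoiser usually leaves far fewer without needing a harsh threshold.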